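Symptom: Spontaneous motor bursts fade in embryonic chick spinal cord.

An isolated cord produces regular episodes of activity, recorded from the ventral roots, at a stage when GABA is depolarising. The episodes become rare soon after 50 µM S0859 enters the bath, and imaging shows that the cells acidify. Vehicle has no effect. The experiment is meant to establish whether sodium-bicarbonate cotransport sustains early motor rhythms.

The usual response is to accept acidification as proof that transport inhibition slowed the rhythm, but the drug may be doing two things at once. At this concentration it can eliminate GABA-A responses while leaving glutamate currents working, which would remove an excitatory drive from an immature cord. The evidence is limited to hippocampal cultures, so check your own tissue.

1. In tetrodotoxin, puff 30 µM isoguvacine onto spinal neurons before, during and after your usual exposure.
2. Use whole-cell recording with defined chloride and strong pH buffering. Fit I = g(V − E_GABA) across several voltages, and compare the conductance loss, 1 − g_drug/g_baseline, with vehicle rundown.
3. If conductance drops, match the loss with gabazine. Similar fading means that receptor block could suffice.
4. Knock down the candidate transporter, verify slower pH recovery, and record the episodes again.

Credit cotransport only if the rhythm also slows under a manipulation that leaves GABA-A conductance intact. Meanwhile, report a drug effect whose receptor and transporter contributions are unresolved.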